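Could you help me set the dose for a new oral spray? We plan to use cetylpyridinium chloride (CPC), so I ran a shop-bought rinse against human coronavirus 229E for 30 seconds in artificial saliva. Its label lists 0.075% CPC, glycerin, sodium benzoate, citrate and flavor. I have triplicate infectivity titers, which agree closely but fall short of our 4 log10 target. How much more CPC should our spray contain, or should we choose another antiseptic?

Titers like yours arise from the whole rinse acting on the virus, and ingredients that kill nothing can still hold the active back. Benzoate weakens CPC, probably by drawing it into micelles and leaving less free to attack the envelope. The cost can be around two logs or more, so your data probably understate CPC. Establish its own potency before raising the dose or abandoning it.

1. Get the full composition and look first for aromatic or hydrophobic anions. Convert amounts using mM = 10,000 × percent (w/v) / molecular weight. Your CPC is about 2.2 mM, and even 0.05% sodium benzoate would exceed it at 3.5 mM.
2. Run the comparison that decides your question: the rinse, 0.075% CPC alone, CPC plus benzoate, CPC plus any other suspect, and ideally the base without CPC. Match concentrations, pH, saliva load and contact time.
3. End exposure promptly with a size-exclusion spin column. Check virus recovery and leftover cytotoxicity to establish each solution's measurable range.
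4. Calculate log10(control titer / treated titer) against identically processed controls. An additive that lowers this beyond replicate variation is an antagonist. If CPC reaches the detection limit both with and without it, shorten exposure or dilute both.
5. See whether your rebuilt mixture matches the rinse. A remaining gap suggests another interaction or a different CPC content.

If CPC alone meets your target and benzoate spoils it, try another preservative first. Then choose the dose from a concentration series in your own spray base, and confirm it in the finished spray.

Do not simply add two logs to your result. The benzoate evidence is limited to small laboratory experiments on one SARS-CoV-2 strain, so your comparison must show whether it holds for 229E. How long the spray acts in the mouth needs clinical testing.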